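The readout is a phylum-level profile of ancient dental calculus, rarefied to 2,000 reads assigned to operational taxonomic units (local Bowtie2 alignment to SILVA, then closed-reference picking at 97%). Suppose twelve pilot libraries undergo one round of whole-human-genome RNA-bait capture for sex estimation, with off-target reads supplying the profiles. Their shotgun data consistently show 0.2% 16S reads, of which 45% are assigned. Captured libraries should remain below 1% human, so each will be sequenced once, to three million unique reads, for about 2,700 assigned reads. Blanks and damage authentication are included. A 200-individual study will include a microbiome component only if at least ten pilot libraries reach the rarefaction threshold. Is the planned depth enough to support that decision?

The arithmetic is correct: three million reads multiplied by 0.2% and then by 45% gives 2,700 assigned reads. Counting noise is about 50 reads, far smaller than the 700-read margin. Duplicates are already excluded, and a human fraction below 1% would displace fewer than 30 assigned reads. Ancient damage and short fragments are reflected in the shotgun assignment rate, while blanks and authentication address contamination.

The estimate therefore holds if capture leaves the microbial reads essentially unchanged. However, both rates were measured before capture, and the margin disappears if their product falls by 26%. At an unchanged 16S fraction, a drop in assignment from 45% to 33% would suffice.

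A low human percentage might suggest that capture has changed little, but it says nothing about which microbial molecules remain. Off-target reads come from fragments that survived hybridisation, washing and reamplification, which can select by length, base composition and partial similarity to the baits. Whole-genome baits also include human nuclear and mitochondrial ribosomal sequences, which share conserved stretches with bacterial 16S genes. The very marker being counted is thus particularly exposed to selection.

Cross-hybridisation could increase the number of usable 16S reads. Alternatively, capture could favour fragments with only short ribosomal or repetitive matches at the expense of assignable ones. These could pass permissive local alignment yet fail picking at 97%, so even a healthy apparent 16S fraction would not guarantee enough assigned reads. Neither the direction nor the size of the net change follows from the shotgun data.

If the calculus were unsuitable for profiling, more than two libraries would miss the threshold. The same could happen with perfectly suitable calculus if capture modestly reduced the yield. Because all twelve libraries share the treatment, they could fall short together, and a single fixed-depth run could cancel a component that merely needed more sequencing.

The planned depth is therefore not yet shown to support the decision. Three million reads should be treated as a first instalment, with the measured post-capture yield used to top up any short libraries before the ten-of-twelve rule is applied. The captured phylum profiles should also be compared with the existing shotgun profiles, since reaching 2,000 reads justifies the microbiome component only if capture has not materially distorted them.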